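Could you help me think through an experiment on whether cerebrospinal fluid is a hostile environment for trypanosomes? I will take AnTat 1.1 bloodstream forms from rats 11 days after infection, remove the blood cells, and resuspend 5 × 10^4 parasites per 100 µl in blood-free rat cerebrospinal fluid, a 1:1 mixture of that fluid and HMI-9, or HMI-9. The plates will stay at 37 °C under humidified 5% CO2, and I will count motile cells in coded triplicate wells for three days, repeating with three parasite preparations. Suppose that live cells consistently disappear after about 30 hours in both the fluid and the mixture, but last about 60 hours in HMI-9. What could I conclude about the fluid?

I start with the parasites leaving the rat. At day 11, some may be short-lived stumpy forms, and removing blood cells may lose others, but each preparation is then split across all three conditions. That could limit survival everywhere without explaining the difference.

Once in a well, a parasite can divide, arrest, stop moving or lyse. Could living cells escape my count by sticking or becoming sluggish? Nearly all would have to do so, whereas bloodstream forms normally keep beating and lyse soon after death. Loss of motile cells is therefore a fair measure.

Could they simply starve? In neat cerebrospinal fluid, that is plausible. However, the mixture retains half of a very rich medium, with ample glucose and serum for this starting density of 5 × 10^5 per ml. If missing nutrients were responsible, I would expect substantial rescue, and there is none. Both fluids are bicarbonate-buffered, so incubation under CO2 should also prevent a lethal pH difference.

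I would conclude that this fluid is hostile in vitro, roughly halving survival, most likely through a harmful activity that remains effective at twofold dilution. HMI-9 diluted 1:1 with artificial cerebrospinal fluid would confirm that reading. The result does not identify the factor or establish survival in continually renewed fluid in vivo.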